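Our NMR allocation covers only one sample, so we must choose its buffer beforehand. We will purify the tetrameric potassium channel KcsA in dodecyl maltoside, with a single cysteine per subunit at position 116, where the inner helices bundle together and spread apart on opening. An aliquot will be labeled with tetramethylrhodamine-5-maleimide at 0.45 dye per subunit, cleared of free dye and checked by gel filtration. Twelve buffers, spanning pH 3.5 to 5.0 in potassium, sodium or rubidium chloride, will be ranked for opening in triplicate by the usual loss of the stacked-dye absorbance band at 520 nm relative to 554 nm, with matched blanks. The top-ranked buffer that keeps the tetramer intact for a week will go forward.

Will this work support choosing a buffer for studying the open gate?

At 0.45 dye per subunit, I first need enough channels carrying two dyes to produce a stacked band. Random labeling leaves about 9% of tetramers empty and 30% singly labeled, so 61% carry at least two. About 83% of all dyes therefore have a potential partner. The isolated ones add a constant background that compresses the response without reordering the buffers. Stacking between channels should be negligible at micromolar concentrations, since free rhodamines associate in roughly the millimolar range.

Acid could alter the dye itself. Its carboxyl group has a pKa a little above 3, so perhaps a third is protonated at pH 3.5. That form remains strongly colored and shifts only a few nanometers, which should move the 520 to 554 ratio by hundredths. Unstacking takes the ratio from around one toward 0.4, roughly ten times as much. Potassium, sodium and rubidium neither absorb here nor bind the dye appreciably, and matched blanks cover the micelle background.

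So the signal should be large enough, but which way does it move? Stacking requires two dyes to lie face to face, and this maleimide has almost no linker. A tight bundle could hold them close while preventing alignment. Opening might then free them to stack, or it might pull them out of reach.

Geometry alone cannot choose between those outcomes. It took measurements on this labeled channel to show that the 520 nm band tends to grow as the gate opens. The evidence is narrow, and restricted orientation is only the likely explanation. Ranking by loss of the band would thus favor the most closed sample, which could easily pass the tetramer test.

No, the work will not support the choice as written. First measure the same preparation closed at pH 7 and open near pH 3.5 in each salt, then rank the twelve buffers by their approach to the open reference, keeping your stability requirement. I am fairly confident that the higher ratios will mark opening.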